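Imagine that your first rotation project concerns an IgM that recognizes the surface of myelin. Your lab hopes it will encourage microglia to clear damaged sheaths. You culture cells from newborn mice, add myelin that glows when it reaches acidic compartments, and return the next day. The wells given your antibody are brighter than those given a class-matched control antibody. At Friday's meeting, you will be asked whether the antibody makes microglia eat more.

An antibody chosen because it does not bind your target can still affect your cells. Control IgM can leave microglia taking up less myelin over a day than they would with buffer alone. Suppose buffer gives 100 units, your antibody gives 100, and the control gives 60. You would announce a rise of two thirds for an antibody that did nothing.

So give every plate three conditions, each with cells and myelin: your antibody, the control and matched buffer. Subtract background, then form antibody over buffer, control over buffer, and antibody over control. Repeat in at least three independent experiments, use the log ratios to get confidence intervals, and show all three comparisons.

Did uptake increase? Say yes only if the antibody-over-buffer interval sits entirely above one. Is that increase specific? For that, antibody over control must clear one as well.

We know of this suppression from just one laboratory's work with one reagent, and its mechanism is unsettled. Inspect your own control-over-buffer ratio, and if it strays from one, try a different nonbinding IgM.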